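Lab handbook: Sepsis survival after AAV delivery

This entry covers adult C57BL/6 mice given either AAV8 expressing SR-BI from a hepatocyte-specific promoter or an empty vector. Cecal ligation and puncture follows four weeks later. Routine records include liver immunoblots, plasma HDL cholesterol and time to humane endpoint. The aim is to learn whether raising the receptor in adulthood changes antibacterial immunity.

1. Allocate steroid and vehicle arms within both vector groups. Hepatic overexpression can deplete adrenal cholesterol without appreciable adrenal expression, and the resulting hormone shortage can resemble defective immunity.

2. Measure Oil Red O area as a percentage of counterstained adrenal cortex, before sepsis and at 24 hours. Plasma HDL cannot substitute for this. The evidence is limited to male transgenics, so verify depletion with your vector.

3. Compare septic corticosterone between vector groups, using about eight mice each. An inadequate response can still exceed baseline.

4. Inject 1.6 mg/kg 6α-methylprednisolone and 40 µg/kg fludrocortisone acetate subcutaneously as surgery ends, to supply glucocorticoid and mineralocorticoid activity. The vehicle is 20 mL/kg saline with 3% dimethyl sulfoxide. Continue at half doses daily for four days.

5. Compare each steroid arm with vehicle mice carrying the same vector. Steroids can harm controls, so converging survival curves do not demonstrate rescue.

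6. Infer an adrenal contribution when rescue, lipid loss and low corticosterone agree. Rescue alone could reflect direct suppression of inflammation.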